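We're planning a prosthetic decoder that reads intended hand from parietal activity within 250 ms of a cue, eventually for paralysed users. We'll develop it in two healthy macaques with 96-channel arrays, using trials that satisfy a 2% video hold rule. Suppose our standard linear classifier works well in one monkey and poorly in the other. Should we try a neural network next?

Notice that you're letting "too small to trigger rejection" stand in for "absent". A classifier exploits anything that varies reliably with its labels, including effects that a screening rule considers negligible.

Your successful monkey could be twitching the cued hand, with the decoder reading the resulting sensory feedback. Its score would then overstate what a paralysed user could achieve, and the disappointing animal might be the more realistic one. This is only a hypothesis, as array placement could also differ.

Before changing models, find out whether tiny instruction-specific movements are passing your hold rule. Log both hands continuously against a pre-cue reference. Give a cross-validated linear discriminant only the cue and delay motion from accepted trials, one monkey at a time, and compare with shuffled labels. If motion gives away the hand, treat that monkey's early tuning as possibly movement-related. Rely on that window only if tuning also appears in an animal whose motion doesn't.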